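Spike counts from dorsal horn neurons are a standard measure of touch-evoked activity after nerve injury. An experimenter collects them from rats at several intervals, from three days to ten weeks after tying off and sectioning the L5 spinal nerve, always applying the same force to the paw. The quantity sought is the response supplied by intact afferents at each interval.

Start from what enters the cord. Evoked input at time t is I(t) = S(t) + R(t), where S travels in spared axons and R in L5 axons. Reading the whole response as spared assumes that R stays zero.

Yet axons emerging proximal to the suture can bypass it and join the sciatic nerve, from which they conduct by two weeks. At an upper growth rate of 4 mm/day, skin d millimeters away is reached after roughly d/4 days. A 96 mm path gives 24 days, consistent with arrival at three to four weeks. Thus R is zero for first-week paw tests, but unknown from about week three.

One measurement cannot determine two unknowns, so force R back to zero. After a baseline recording, expose the ligature's underside microscopically, watching for nearly transparent tissue. Divide the freed stump and all outgrowth where the first cut was made, then repeat the recording. Lastly, establish that sciatic shocks evoke nothing in filaments sampled widely across the L5 dorsal root.

The remaining response is driven by S. The drop in spikes does not measure R exactly, because re-cutting also removes spontaneous L5 discharge that may sustain spinal excitability.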